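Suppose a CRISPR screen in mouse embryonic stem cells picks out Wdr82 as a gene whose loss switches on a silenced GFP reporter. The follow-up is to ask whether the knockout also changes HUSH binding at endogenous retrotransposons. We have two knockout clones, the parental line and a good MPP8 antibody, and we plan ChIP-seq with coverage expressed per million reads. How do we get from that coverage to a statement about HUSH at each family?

A quick reading would have HUSH accumulating at IAPEz elements that are actually losing it. To see how, write down what goes into the coverage:

MPP8 signal at a site ∝ (reads from MPP8 in HUSH + reads from other MPP8) / total reads.

Only the first term concerns HUSH, and the ratio can grow while that term shrinks. In these cells, WDR82 loss raises scaled MPP8 signal at HUSH-bound IAPEz elements while binding by the defining subunit TASOR falls.

Why does MPP8 rise? It may bind there with TRIM28 complexes, or it may just stay on H3K9me3 while losses elsewhere enlarge its share of reads. Neither explanation is settled, and the next step is the same under both, since you need a measurement specific to HUSH.

Tag endogenous TASOR, whose antibodies are problematic, and profile it with MPP8 in parental and knockout cells. Define targets by both subunits in the parental line, and analyze LINE-1 and LTR elements separately. Until then, leave HUSH at LTRs and TRIM28-bound sites unresolved. Base the follow-up's conclusion on the change in TASOR.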